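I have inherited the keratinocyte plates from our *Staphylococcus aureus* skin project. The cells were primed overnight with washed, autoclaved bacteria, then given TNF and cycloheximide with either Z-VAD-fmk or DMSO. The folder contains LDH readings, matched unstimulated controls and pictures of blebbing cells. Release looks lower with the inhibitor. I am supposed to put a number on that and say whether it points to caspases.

Could the drug be acting on something bacterial? With live *S. aureus* in the epithelial cytosol, I would worry about staphopain A, which promotes apoptosis-like death and is itself inhibited by Z-VAD-fmk. These bacteria were autoclaved, though, so they supply no active protease and cannot make more. I have no need for bacterial mutants. I will subtract the matched unstimulated readings, calculate 1 − (drug LDH / DMSO LDH), and report the protection as support for caspase involvement, with my normal caveat about host cathepsins and calpains.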